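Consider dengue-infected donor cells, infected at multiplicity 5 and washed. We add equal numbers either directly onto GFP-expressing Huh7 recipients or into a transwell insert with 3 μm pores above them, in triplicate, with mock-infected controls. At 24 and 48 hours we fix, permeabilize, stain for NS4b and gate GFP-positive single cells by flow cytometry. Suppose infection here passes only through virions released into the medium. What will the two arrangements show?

We expect NS4b-positive recipients in both arrangements, with more at 48 hours than at 24 and only background staining in the mock controls. Dengue virions are about 50 nm across, roughly sixty times smaller than the pores, so the insert separates the cells while letting virus through. Because NS4b is made during replication, staining in GFP-positive single cells reports infection of the recipients themselves.

We might ask whether distance could make the transwell look negative even though free virus is doing all the work. Recipients mixed with donors meet virions close to their source, whereas those below the insert lie roughly a millimetre away. Diffusion alone would take on the order of half a day to a day to cover that gap, and convection and plate handling shorten the wait. Donors infected at multiplicity 5 should shed virus continuously once production begins, and Huh7 cells are highly permissive, so any virus arriving below can seed further rounds. The separation can delay infection, but it should not prevent it over 48 hours.

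We should therefore see a modest infected population at 24 hours, probably larger in direct co-culture, and substantial infection in both arrangements by 48 hours. A head start in the mixed wells would fit the shorter journey and would not require a contact route. Clear, rising infection beneath the insert is the result that spread through the medium predicts.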